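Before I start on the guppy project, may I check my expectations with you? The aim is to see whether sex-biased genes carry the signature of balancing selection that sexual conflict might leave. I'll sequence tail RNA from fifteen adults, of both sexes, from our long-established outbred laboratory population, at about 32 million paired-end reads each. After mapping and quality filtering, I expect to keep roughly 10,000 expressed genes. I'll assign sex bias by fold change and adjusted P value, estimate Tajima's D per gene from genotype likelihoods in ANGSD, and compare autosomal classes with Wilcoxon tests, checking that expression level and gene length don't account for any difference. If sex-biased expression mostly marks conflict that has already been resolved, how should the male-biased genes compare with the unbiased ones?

Let's start with what moves Tajima's D. Ongoing conflict can hold alleles at intermediate frequencies, pushing D upwards. If sex-biased expression has resolved the conflict, that force relaxes, and we return to the background set by drift, purifying selection and occasional sweeps. The laboratory population's history may shift the whole distribution, so we compare classes with each other and attach little meaning to zero.

Now we can ask whether fifteen fish are too few. They give us up to thirty copies of each autosomal gene, and D for any one gene will be noisy, with a standard deviation of roughly one. But we are comparing whole classes. With, say, 500 male-biased genes against thousands of unbiased ones, the standard error of the difference is roughly 0.05, or somewhat more with linkage. We should see a shift of a few tenths, although we could miss a handful of balanced loci. Noise would be a serious obstacle only if the biased class held just a few dozen genes.

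We should also consider that RNA coverage follows expression. Male-biased genes have fewer reads in females, and unequal allelic expression can hide heterozygotes. To create a class difference, this would have to affect much of the class. At this depth, most retained genes should be adequately covered, genotype likelihoods handle much of the depth uncertainty, and your expression check addresses the main remaining bias. We can confirm that using only sites well covered in both sexes.

So, if the conflict is mostly resolved, we expect male-biased genes to show no elevation in Tajima's D, with values similar to or modestly lower than those of unbiased genes. Lower values would fit some unbiased genes remaining under conflict, while clearly higher values would favour ongoing balancing selection on male-biased genes. Your design can make that comparison, though a lower D would support resolution without proving it, since sweeps and purifying selection also reduce D.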